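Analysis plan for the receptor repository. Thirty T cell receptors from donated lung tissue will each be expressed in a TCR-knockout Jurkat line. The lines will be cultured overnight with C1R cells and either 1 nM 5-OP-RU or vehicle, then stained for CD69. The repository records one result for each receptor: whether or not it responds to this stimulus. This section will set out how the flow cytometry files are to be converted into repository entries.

Use the overnight, single-dose assay as planned, and compare each line with its own vehicle wells. This format causes trouble when equal CD69 responses are taken to mean equal sensitivity, since in transduced lines receptors about tenfold apart early on can look alike by 20 hours. The repository records only whether a receptor responds. A weaker and a stronger responder that reach the same level both receive the same correct entry, whatever brings their signals together.

The work will proceed in these steps.

1. Record surface CD3 for each line as the usual confirmation that its receptor is expressed.
2. Culture 100,000 T cells with 50,000 C1R cells per well overnight, with triplicate wells for ligand and for vehicle. Include the TCR-knockout parent as the negative control.
3. Wash the cells in PBS, and stain for CD20, CD69 and CD3ε at 1:300 each, together with a viability dye.
4. Gate on live, single, CD20-negative events, so that presenting cells do not contribute to the measurement. Apply the same gates to every file from a run.
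5. Export the CD69 mean fluorescence intensity for each well. For every line, subtract the mean of its vehicle wells from the mean of its ligand wells.
6. Make the same calculation for the knockout parent, which shows how much change occurs without a receptor.
7. Apply the laboratory's usual positivity threshold, fixed before the files are opened, to the increase above vehicle and knockout background. Use that threshold for all thirty receptors.

Each entry will give the receptor identifier, the stimulus and the resulting call. Enter every receptor that passes the threshold as responsive to 1 nM 5-OP-RU in overnight coculture, and enter the remaining expressed receptors as showing no response under those conditions.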